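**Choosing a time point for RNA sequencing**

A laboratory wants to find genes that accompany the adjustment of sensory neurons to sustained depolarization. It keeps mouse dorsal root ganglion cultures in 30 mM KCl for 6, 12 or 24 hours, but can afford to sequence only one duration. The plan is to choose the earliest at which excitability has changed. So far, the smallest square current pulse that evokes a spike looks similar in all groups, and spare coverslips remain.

Before choosing, test the spare cultures with current ramps. A sudden pulse can trigger a spike before sodium channels inactivate, even when sodium current is reduced. A slow rise allows inactivation and probably exposes that deficit, so pulses alone could make you pass over the right time point.

Within an hour of washout, hold each small neuron at −60 mV. Deliver 1 s ramps, adding 10 pA to the peak until firing is reliable or you reach 1 nA. In the same cell, find the minimum effective 1 s step (step rheobase), then count spikes at one, two, three and four times that current.

Compare each duration with untreated cultures of equal age, using ramp rheobase and the fraction firing to ramps. Use Fisher's exact test for the fraction. Cells that fire only to steps stay in the analysis, censored at 1 nA, since they may be the most changed.

Sequence the earliest duration with a clear ramp difference. A change is expected by 24 hours, but your recordings must establish whether it comes sooner.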